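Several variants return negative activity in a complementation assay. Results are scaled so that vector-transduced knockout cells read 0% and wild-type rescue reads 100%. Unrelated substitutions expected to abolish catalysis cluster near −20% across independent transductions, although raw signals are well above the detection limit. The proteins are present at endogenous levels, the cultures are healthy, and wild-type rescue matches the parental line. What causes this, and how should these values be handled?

The likeliest cause is that your vector control has background activity that the rescued lines lack, setting the zero too high. Knockout cells often retain some signal from a paralogue or parallel pathway, and a paralogue may accumulate when shared partners are left free. An inactive protein can occupy substrates, partners or binding sites that the compensating enzyme would otherwise use, pushing the signal below that seen with no protein. Unrelated catalytic mutants converging on −20% fit this well. Wild type would displace the paralogue too, so this needs no special dominant-negative property.

Set 0% with a catalytically dead rescue: 100 × (variant − dead)/(wild type − dead), using the mean of two or three established dead mutants in every run. Rescale every variant, since the vector zero understates weak ones most: one reading 0% now becomes about 17%. Report vector separately, give confidence intervals and keep any remaining negatives, as clipping biases averages. Classify variants within the catalytic-dead range as loss of function.

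If the enzyme works in a complex, confirm assembly by co-immunoprecipitation, including for the dead controls. A variant that cannot assemble may leave compensation intact and mimic partial activity, so flag it and compare it with vector.

To test the explanation, I would work in this order:

1. Compare untransduced knockout cells with the vector control, ideally alongside an irrelevant protein. If only empty vector reads high, replace that control.
2. Blot the likely paralogue in every line, then deplete or inhibit it. Competition predicts that the vector signal will fall and the gap will close.
3. Add a binding or targeting mutation to a dead variant. A return towards the vector level, with expression maintained, supports competition or sequestration.

These results alone do not establish dominance in heterozygotes, which requires testing alongside wild type.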